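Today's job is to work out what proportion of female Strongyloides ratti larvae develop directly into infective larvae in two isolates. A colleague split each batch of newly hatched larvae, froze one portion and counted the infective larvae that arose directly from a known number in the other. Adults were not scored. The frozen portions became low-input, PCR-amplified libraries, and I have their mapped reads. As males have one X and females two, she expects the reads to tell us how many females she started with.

The denominator is what worries me. If I overcount males, I undercount females, and direct development looks more common than it is.

That could easily happen here. The X is 19.7% GC against 22% for the autosomes, and amplification tends to lose the most AT-rich fragments. This is the suspected reason why XX larvae can show only about two-thirds as much depth on the X. The textbook formula, 2(1 − R), with R as X depth over autosomal depth, would turn that into a male majority without a single male present. The effect has not appeared consistently between laboratories, so I need to measure it under our conditions.

First, I'll request replicate libraries from her infective larvae, since that stage is entirely female. They must share the pools' input amount, enzyme, cycle count, sequencer and read filters. Their depth ratio gives me a baseline, b, for each isolate.

Next, I'll compute the male fraction as m = 2(1 − R/b), which assumes that larvae contribute DNA equally. Her answer is the infective larva count divided by N(1 − m), where N is the starting number.

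While waiting, I can approximate b from the existing reads. I'll group fragment-sized, uniquely mappable windows into narrow GC bins and predict each X window's depth from the autosomal mean in its bin, discarding sparsely supported bins. The average prediction divided by average autosomal depth is b, and R must use those same windows. This could miss assembly or mapping faults, so the controls take precedence.

Finally, corrected ratios should agree among GC bins and among X scaffolds. A strongly negative m, or clearly more infective larvae than inferred females, sends me back to the calibration. I'll carry the replicate spread through to her proportions, because being 5% off in b can shift m by ten points and create a false difference between isolates.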